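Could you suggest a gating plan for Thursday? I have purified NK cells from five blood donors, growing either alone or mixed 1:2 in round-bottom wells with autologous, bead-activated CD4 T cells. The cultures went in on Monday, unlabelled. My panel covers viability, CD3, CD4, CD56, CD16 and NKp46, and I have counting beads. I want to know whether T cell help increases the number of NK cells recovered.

Your NK cells will have spent three days touching activated T cells, so some, possibly a third or more, may acquire surface CD3 and stain dimly for CD4. A CD3-negative gate would undercount them in the mixed wells and probably discard cells that received help. Since you have no label, disperse conjugates with EDTA, gate live singlets, and select CD56+ cells expressing NKp46 or CD16 in both conditions. Inspect CD3 and CD4 last, keeping negative and dim events and rejecting those as bright as that well's T cells. Evidence is limited, so check dim cells by microscopy.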